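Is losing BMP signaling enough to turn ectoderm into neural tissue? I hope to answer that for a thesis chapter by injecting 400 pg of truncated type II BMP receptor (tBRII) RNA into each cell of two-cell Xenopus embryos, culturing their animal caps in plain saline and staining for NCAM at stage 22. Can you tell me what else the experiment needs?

It needs a check on Activin/Nodal signaling, which tBRII also suppresses, so NCAM staining alone can't answer your question. Results depend somewhat on the lab, so blot your stage 15 caps and tracer-only siblings for phospho-Smad2 and phospho-Smad1/5/8. If both are reduced, try smaller RNA doses, which may or may not separate the effects. Your fallback is 20 µM dorsomorphin, tested the same way. Claim that BMP loss is enough only if NCAM appears with phospho-Smad1/5/8 down and phospho-Smad2 preserved. If both stay down, write it up as dual inhibition.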